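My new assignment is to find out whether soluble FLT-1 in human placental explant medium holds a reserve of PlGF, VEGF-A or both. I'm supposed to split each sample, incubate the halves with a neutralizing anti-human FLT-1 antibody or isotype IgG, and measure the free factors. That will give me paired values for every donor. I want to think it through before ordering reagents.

The paired difference only reveals a reserve if the antibody dislodges it. With immobilized mouse FLT-1-Fc, AF471 lowers the signal from preloaded VEGF-A but not from PlGF-2, although the lingering PlGF-2 may just be stuck to the plate. I can't assume the same for soluble human complexes, but I should check for it.

So I'll order human receptor-Fc and plain Fc, coat replicate wells and block them alike. Each ligand goes on at 2 ng/ml for two hours at room temperature and stays at that concentration for six more hours with antibody or isotype, at doses surrounding my working one. Then I wash, read within the linear range and subtract plain Fc. A feeble net isotype signal sends me back to blocking or detection.

My ELISA standards must also ignore the antibody and disappear with excess receptor.

If my working dose removes most of a ligand's net signal, I'll interpret its paired values. If it removes little, I'll capture FLT-1 from the medium and measure the ligand that comes with it.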